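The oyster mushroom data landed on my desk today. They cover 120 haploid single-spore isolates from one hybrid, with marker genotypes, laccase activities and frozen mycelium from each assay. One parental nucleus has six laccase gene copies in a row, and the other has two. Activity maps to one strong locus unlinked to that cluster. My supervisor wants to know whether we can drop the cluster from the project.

I cannot drop it yet. Those markers establish ancestry, and repeats can be lost between them without any marker changing, which would flatten a real dosage signal. I have no evidence either way about this cluster's stability.

I will count copies in all 120 frozen samples by quantitative PCR against a single-copy gene. Then I will regress activity on count separately for each allele at the strong locus, because one background might be unresponsive. I will recommend dropping the cluster only if both confidence intervals exclude a slope we would care about.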